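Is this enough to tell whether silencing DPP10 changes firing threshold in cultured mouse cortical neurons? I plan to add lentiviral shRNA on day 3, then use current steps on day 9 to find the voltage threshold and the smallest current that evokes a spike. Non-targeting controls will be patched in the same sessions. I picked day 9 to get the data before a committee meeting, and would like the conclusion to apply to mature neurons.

Day 9 alone cannot support that conclusion, even with same-day controls. Silencing the related DPP6 in mouse cerebellar granule neurons affects resting conductance far more at two weeks than at days 8–10. DPP10 in cortex may or may not follow suit. Using sister cultures from one preparation, measure both thresholds in about ten control and ten silenced cells at days 8–10, and again at days 14–18. Use day 9 only if the group differences and control values are both similar across ages. If the differences increase or the controls change, try days 14–18 for your main dataset.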